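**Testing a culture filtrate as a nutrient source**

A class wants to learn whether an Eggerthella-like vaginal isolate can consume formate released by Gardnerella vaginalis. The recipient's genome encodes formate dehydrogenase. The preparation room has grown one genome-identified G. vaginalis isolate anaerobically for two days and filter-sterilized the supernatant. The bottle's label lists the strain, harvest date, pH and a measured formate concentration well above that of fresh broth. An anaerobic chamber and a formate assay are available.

Most people would inoculate the filtrate with the recipient and see whether formate disappears. In this case, that is the right experiment.

It goes wrong when the donor lacks a pathway typical of its species. The G. vaginalis type strain, ATCC 14018, has a pyruvate formate-lyase gene interrupted by a premature stop and yields no detectable formate, although UPII 315-A and other Gardernella isolates secrete it. Its filtrate would leave a capable consumer with no donor formate to use. This is why function in the exact strain takes priority over type status. Here the label already shows that the donor made formate in this batch, so there is no reason to replace it or screen others.

Proceed as follows.

1. Let the filtrate equilibrate in the anaerobic chamber, and divide it among at least six tubes.
2. Inoculate half with washed recipient cells. Add an equal volume of sterile suspension buffer to the others as mock inoculations.
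3. Take a starting sample from every tube, and measure formate and pH.
4. Incubate all tubes together at 37 °C for about five days, because the recipient grows slowly.
5. Remove the cells and repeat both measurements.
6. Calculate consumption as the fall in formate in inoculated tubes minus the fall in mock-inoculated tubes. Report the mean and spread.
7. If the class also wants to know whether formate helps growth, set up separate cultures with and without 20 mM formate and compare viable counts. Disappearance alone does not establish a benefit.

A loss beyond that in the controls can be read straightforwardly as consumption by the recipient. Name both strains and the medium in the report. The concentrations describe these cultures and should not be carried over to the vagina, where lavage rarely contains detectable formate.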